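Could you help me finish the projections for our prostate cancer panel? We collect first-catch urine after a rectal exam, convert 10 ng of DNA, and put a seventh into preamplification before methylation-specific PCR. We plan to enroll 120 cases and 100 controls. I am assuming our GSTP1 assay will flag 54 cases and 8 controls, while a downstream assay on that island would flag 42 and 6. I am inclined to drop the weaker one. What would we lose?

You could lose about 16 detected cancers. Your aliquot holds only about 430 copies of each target before losses, few from tumor even after the exam. Different regions and converted strands are sampled separately, so the weaker assay can catch men the stronger one misses.

Begin with independence: U = 54 + 42 − (54 × 42)/120, or about 77. Allow for shared shedding by keeping 0.7 of the gain: 54 + 0.7 × 23, or about 70. The same calculation takes your false positives from 8 to about 12.

Run both assays on every specimen, with short amplicons on opposite strands if possible. Call GSTP1 positive when either amplifies, and enter only the stronger signal in the panel.

The factor 0.7 is provisional and varies considerably between pairs. In a pilot on real urine, divide the observed gain over the better assay by the gain independence predicts, and bootstrap patients for an interval. Keep the downstream assay if the extra cancers justify the extra false positives, then revisit your threshold for the specificity you need.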